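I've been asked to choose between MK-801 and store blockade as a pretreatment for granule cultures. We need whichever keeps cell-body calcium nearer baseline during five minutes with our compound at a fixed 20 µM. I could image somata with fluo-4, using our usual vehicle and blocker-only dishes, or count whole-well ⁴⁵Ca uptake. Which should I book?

With imaging, both treatments get scored on one outcome, so they could mislead me in unison. Two gene-disrupting methods can both sicken flies that don't need the gene, possibly because different artifacts end in the same symptom. In these neurons, somata can respond only to store blockade while NMDA receptors let calcium in, probably through neurites.

But that matters only if I make a claim beyond the soma, and cell-body calcium is the very quantity I must control. Unseen influx may well occur, but any contribution it makes there is already in my trace. I'll book the microscope, image somata as usual at 20 µM, and choose the pretreatment that holds them closer to baseline.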